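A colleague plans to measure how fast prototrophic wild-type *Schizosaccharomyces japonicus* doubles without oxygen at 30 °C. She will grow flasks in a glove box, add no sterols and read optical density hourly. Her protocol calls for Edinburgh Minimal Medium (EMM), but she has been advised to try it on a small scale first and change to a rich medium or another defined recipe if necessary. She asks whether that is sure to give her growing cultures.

Without that trial, she risks mistaking a failure in EMM for an inability to live without oxygen. The species grows anaerobically without added sterols, and in EMM at 37 °C it can roughly match its aerobic rate. Yet outcomes vary among laboratories, and sometimes it does not grow in anaerobic EMM at all. The reason has not been identified.

Yes, both replacement media support anaerobic wild-type growth at her temperature. The advice rests on their having worked, without a direct comparison against EMM, and these steps will establish what works in her box.

1. Grow cells overnight in air, separately in EMM and in yeast extract with supplements (YES).
2. Preculture each anaerobically at 30 °C in the same medium, purged of oxygen.
3. At the end of exponential phase, inoculate replicate anaerobic flasks. Count only growth that continues after this passage, since even oxygen-dependent *S. pombe* manages a few divisions on leaving air.
4. In parallel, grow *S. japonicus* in aerobic EMM and passage viable *S. pombe* anaerobically in both media. If *S. pombe* keeps multiplying, look for oxygen and start again.
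5. Otherwise, retain EMM if it sustains anaerobic growth. Replace it if *S. japonicus* fails only in anaerobic EMM, including at the preculture stage. Failure in the other conditions too calls for checking the strain, media and equipment.

If she must switch and rich medium is acceptable, she should take YES. For a defined medium, she should prepare yeast nitrogen base without amino acids, adding 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and uracil, histidine and leucine at 75 mg/l each. Although her strain is prototrophic, every supplement stays in, because the complete recipe is the one known to work. She should confirm growth through the same passage, then measure doubling times in that medium.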